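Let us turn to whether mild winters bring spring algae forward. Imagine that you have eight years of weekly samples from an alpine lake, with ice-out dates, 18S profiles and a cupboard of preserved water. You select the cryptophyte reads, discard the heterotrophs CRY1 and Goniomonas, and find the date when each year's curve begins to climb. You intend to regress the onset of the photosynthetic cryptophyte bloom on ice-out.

But what began climbing? Cryptophytes without chloroplasts can abound before a bloom, and some seem to be classified among photosynthetic genera. Your regression might be dating their rise.

So open the cupboard. Settle the samples, count the chloroplast-bearing cryptophytes per milliliter, and take each onset from those counts. Where suitably fixed cells exist, score probe-labeled cryptophytes for chloroplast fluorescence. Rescaling the reads cannot help, since the plastidic share moves through spring.

We do not yet know how widespread this is. Overlay reads and counts to see whether your lake is affected.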